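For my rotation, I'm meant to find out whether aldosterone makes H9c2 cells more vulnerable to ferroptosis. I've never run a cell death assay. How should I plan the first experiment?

I'd pretreat with aldosterone, then test whether it shifts the dose response to a ferroptosis inducer. Run a pilot with the inducer alone first, because you can only see sensitization at doses that leave most control cells alive.

Seed about 4,000 low-passage H9c2 cells per well in a 96-well plate, in 100 µL of DMEM with 10% serum, filling the outer wells with PBS to limit evaporation. The next day, add eight twofold dilutions of erastin, starting at 20 µM, in triplicate. Include vehicle wells, cell-free blanks, and a high erastin dose with 1 µM ferrostatin-1. Rescue by ferrostatin is your main evidence that the death is ferroptosis. Keep DMSO equal throughout, ideally at 0.2% or less.

After 24 hours, look under the microscope, then add 10 µL of CCK-8 per well, incubate for one to two hours and read at 450 nm. Pop any bubbles first, as they distort the readings.

For the real experiment, pretreat for 24 hours with vehicle or 10 nM, 100 nM or 1 µM aldosterone. Add an erastin series centered on the pilot's half-maximal dose, keeping aldosterone present and including ferrostatin controls. Aim for about 50% confluence at challenge in both experiments, since crowded cells resist ferroptosis. Charcoal-stripped serum reduces background steroids, but if you use it, use it in the pilot too.

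Subtract blanks, normalize each curve to its own erastin-free wells, and compare IC50 values across three experiments on separate days. A consistently lower IC50 with ferrostatin rescue supports your hypothesis. Confirm it with propidium iodide and Hoechst staining, because CCK-8 measures metabolism rather than death itself.

If you see an effect, repeat with RSL3, which inhibits GPX4, and test receptor dependence with eplerenone. If you don't, try a 48-hour pretreatment and check that your cells express the mineralocorticoid receptor before calling it negative.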